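Add carrier DNA to long-amplicon SYBR qPCR

In long-amplicon qPCR with PowerSYBR master mix, wells with very little total DNA, such as plasmid standards, amplify less efficiently than DNA-rich samples such as soil extracts. An acceptable standard-curve slope is therefore unsafe evidence that standards and samples amplify alike: it can hide a gap of about 25 percentage points in per-well efficiency. The gap compounds over cycles and inflates copy estimates for DNA-rich samples, although the size of that bias rests on unreplicated measurement.

Add non-target DNA at 0.05 ng/µL final to the whole master mix, so that standards, samples and blanks all receive it. Use pUC19, making sure your primers do not match it. Do not exceed 0.1 ng/µL, because higher doses give artifactual efficiencies above 100%. Carrier largely closes the efficiency gap, lifting DNA-poor wells while barely changing DNA-rich ones. It also reduces the overestimate, but DNA-rich samples can still read about threefold high against a circular plasmid standard. Linearizing the standard is the first thing to try for that remainder, though its effect on it is untested.

The cause of the gap is low total DNA, rather than template type or target copy number. Why extra DNA helps is unknown. It may block adsorption to plastic or bind excess dye, and part of the gain could reflect changed fluorescence curves rather than better amplification. Either way, carrier aligns the measured efficiencies of standards and samples.

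To check a different system, fit individual amplification curves in LinRegPCR, using data without baseline subtraction, and compare the efficiencies of standards and DNA-rich samples. If they differ and carrier does not close the gap, try another mix or standards matched to your samples in total DNA.

The mismatch is established for a roughly 500 bp amoA assay on a StepOnePlus, and carrier also improves efficiency for plasmid amplicons of about 240–720 bp. On limited evidence, the benefit extends to Maxima mix, another instrument and salmon sperm DNA as carrier, but not to PowerUp mix. Probe assays, 75–150 bp amplicons, RT-qPCR, non-microbial samples and synthetic or PCR-product standards are untested, so assume neither that they are safe nor that they need carrier.

By default, put 0.05 ng/µL carrier in the whole master mix for long-amplicon SYBR qPCR, and judge agreement between standards and samples by per-well efficiencies rather than by the slope alone.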